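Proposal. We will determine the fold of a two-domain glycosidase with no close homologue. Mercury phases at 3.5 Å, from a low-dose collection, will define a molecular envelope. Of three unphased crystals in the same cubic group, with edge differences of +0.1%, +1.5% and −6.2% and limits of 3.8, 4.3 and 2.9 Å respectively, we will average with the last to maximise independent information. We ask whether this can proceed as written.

Review. Radiation damage at the mercury sites is the obvious objection, but the low dose makes it a minor one.

My concern is that the proposal treats difference between samples as pure benefit. Difference helps when it gives a fresh sampling of an unchanged object. Once it extends to the object itself, the calculation forces agreement between things that really disagree.

The chosen cell is about 17% smaller in volume, enough to raise the possibility of twisted lobes and displaced helices. An envelope offers no dependable way to give each domain its own operator. The map may therefore be uninterpretable, and a soluble structure might be abandoned. Hinge motion is the likely explanation for this behaviour, but experience is limited and the percentages are not thresholds.

I recommend beginning with the +1.5% crystal, in spite of its poorer resolution. It is the closest useful partner, as the +0.1% crystal is probably too nearly isomorphous to add much. The authors should place tentative helices in a density-modified map, mask around them, and refine the operator from the same orientation and position relative to the symmetry axes.

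The 2.9 Å crystal belongs in a second stage, solved by molecular replacement with the averaged density of each domain in turn. A top hit with a Z-score near 6 can be right if it adjoins the confidently placed domain. Full building should wait until both are interpretable, and be confirmed by Rfree.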